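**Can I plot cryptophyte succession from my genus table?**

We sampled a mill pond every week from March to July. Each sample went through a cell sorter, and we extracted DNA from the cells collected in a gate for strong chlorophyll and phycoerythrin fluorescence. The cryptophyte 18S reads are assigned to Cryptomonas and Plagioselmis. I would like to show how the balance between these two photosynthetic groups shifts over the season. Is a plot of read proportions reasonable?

**Best answer:** Tables like this usually come from filtering whole water, which captures cryptophytes with and without plastids. Some of the latter apparently receive photosynthetic genus names, so even after discarding the heterotrophs CRY1 and Goniomonas, you would need plastid-scored cell counts for a photosynthetic curve.

Your sorter selected pigmented cells before extraction, so that problem has already been dealt with. Go ahead and divide each genus's reads by their combined total for each date. Label the plot as relative read abundance within the sorted cryptophytes, since gene copies per cell differ.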